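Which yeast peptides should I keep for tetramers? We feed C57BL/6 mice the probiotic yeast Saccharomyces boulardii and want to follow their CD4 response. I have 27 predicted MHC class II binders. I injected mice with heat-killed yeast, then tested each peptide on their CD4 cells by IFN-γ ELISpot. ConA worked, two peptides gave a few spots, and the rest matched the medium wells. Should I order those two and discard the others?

Discarding those 25 could throw away your best epitope. Whole yeast probably spreads the response across many epitopes, leaving few cells for each. One responder per 100,000 gives just five spots from 500,000 cells, so neither your blanks nor your faint positives settle much.

The change that matters is to immunize with peptides and put killed yeast in the wells. The peptides expand the rare cells, and the yeast tests whether their epitope is naturally processed.

1. Favor abundant surface or secreted proteins. Demote cleaved signal peptides and candidates with a strong second binding register.
2. Prime three groups with nine peptides apiece, giving 100 µg of each subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. Add an adjuvant-only group.
3. On day 12, purify CD4 cells from draining nodes and spleen. Plate 500,000 per well with 300,000 irradiated naive splenocytes.
4. Recall separately with three-peptide subpools (25 µg/mL per peptide), killed yeast, medium, an irrelevant peptide and ConA. Titrate the yeast for the best separation between immunized and control mice. Develop for IFN-γ after about 46 hours.
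5. Subtract medium counts. Both peptide and yeast responses must exceed those of adjuvant-only mice. Peptide recall alone, however strong, shows only immunogenicity.
6. Immunize new mice with promising subpools, then single peptides, since yeast recall cannot tell pool members apart.
7. Make tetramers for two passing peptides if you can, because either may fail. After feeding the yeast, magnetically enrich binders from mesenteric nodes. Require more CD44-high CD4 binders than in sham-fed mice, with minimal CD8 staining. Only this shows that feeding primes those cells.

Support for this design comes from a single bacterial species, and its sensitivity advantage is unknown. You can check it for yeast by running a yeast-primed group alongside, which may still reveal a strongly dominant epitope.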